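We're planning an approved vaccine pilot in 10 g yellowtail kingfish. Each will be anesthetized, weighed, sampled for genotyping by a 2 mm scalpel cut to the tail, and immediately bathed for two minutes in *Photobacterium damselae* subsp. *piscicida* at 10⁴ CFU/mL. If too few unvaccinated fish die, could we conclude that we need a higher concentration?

A weak response to something applied externally can mean that it was kept out, in which case adding more may achieve little. That requires an unbroken barrier. Intact kingfish show low, erratic mortality after short baths even at 10⁷ CFU/mL, probably because their skin excludes the bacteria. Your sampling, though, leaves a fresh tail wound, and with a 1–2 mm cut mortality does follow dose.

So yes, read it the usual way. Test 10⁵, 10⁶ and 10⁷ CFU/mL and take the concentration giving 60–80% mortality. Spread to uninjured tankmates appears minor, so your marked groups can share tanks, but keep wounded, sterile-bath controls in shared and separate water because cut fish may be more susceptible.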